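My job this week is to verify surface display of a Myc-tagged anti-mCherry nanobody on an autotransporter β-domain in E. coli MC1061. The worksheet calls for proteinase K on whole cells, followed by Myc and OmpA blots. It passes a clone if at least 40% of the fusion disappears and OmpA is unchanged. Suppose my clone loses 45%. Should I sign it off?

The only control on this worksheet is a membrane protein. In MC1061 making such fusions, OmpA can persist while nearly half of soluble periplasmic SurA is digested, so 45% could be entirely background.

I will split the culture into mock and protease tubes, stop both with PMSF, and measure SurA along with Myc and OmpA. Each protein's loss is one minus its protease-to-mock ratio. I will also stain unpermeabilized cells for Myc. The clone gets my signature only if fusion loss is well beyond SurA loss and the surface stains.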